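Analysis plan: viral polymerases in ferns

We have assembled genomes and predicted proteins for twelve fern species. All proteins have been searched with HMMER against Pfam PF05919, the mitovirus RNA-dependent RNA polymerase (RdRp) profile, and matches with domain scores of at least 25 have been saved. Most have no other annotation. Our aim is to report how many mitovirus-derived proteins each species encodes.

Matches will count only if they resemble RdRps more than reverse transcriptases (RTs). The alignment behind PF05919 has included RT relatives such as maturases, which plants carry. These can score well, so raising our threshold would not reliably exclude them.

We will build a tree from our release's source alignment and label its groups using members of established function. If both types occur, we will build one profile per group and calculate each hit's RdRp bit score minus its RT bit score. Positive differences will advance, except for near ties, which we will define using known RdRps and RTs withheld from profile building. If the alignment is clean, we will omit the split but still compare candidates against RTs.

We will then discard proteins with strong RT BLAST matches or RT-like PalmScan cores. Survivors will need two further kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp. Counts will be reported by species after every step.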